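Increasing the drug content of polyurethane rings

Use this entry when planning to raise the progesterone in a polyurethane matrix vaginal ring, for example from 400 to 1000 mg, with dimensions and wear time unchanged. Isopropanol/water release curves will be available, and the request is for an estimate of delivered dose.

Most people would scale by the solvent curves. In same-size silicone rings worn about 18 days, that overpredicts: from 375 to 1500 mg of progesterone, solvent release roughly triples while worn release barely moves. Polyurethane needs its own answer.

1. Have a few rings per strength worn equally long, well short of emptying, so the comparison is fair.
2. Subtract residual drug from loading, because that gives actual release.
3. Compare worn and solvent ratios between strengths to expose any plateau. Scale if they match. Otherwise, calibrate each strength against worn rings.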